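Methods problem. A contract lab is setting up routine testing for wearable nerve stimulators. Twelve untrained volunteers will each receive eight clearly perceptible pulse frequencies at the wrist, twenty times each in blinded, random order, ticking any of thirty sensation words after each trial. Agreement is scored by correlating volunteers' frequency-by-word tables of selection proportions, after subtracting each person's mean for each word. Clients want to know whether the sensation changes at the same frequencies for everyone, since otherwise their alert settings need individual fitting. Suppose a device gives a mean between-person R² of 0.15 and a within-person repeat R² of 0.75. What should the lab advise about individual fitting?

The between-person score is high when volunteers use the same words at the same frequencies. The clients' question is narrower: whether sensation changes at the same frequencies, whatever it is called.

Noise is an unlikely explanation for the low score, since a repeat R² of 0.75 shows that individuals respond consistently. Blinded random order limits expectation and spreads adaptation across frequencies, and clearly perceptible stimuli make detection failures unimportant. The gap between 0.75 and 0.15 therefore reflects stable differences between people.

Those differences could lie entirely in vocabulary. Suppose two volunteers both feel a sharp change between the fourth and fifth frequencies. One switches from "tapping" to "buzzing", the other from "pulsing" to "tingling". Each repeats almost perfectly, yet their tables vary in different columns and their correlation is near zero. Subtracting each word's mean removes a general fondness for that word, but does not align synonyms. With untrained volunteers and thirty words, this is entirely plausible. Truly different transition frequencies could give the same pair of scores, with the opposite practical consequence.

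The existing trials can separate these cases. For each volunteer, the distance between the word profiles for every pair of frequencies gives an eight-by-eight table that does not depend on which labels were chosen. Large distances between neighboring frequencies locate that person's transitions. These locations can then be compared across volunteers, using split halves of the twenty repeats to show how much disagreement sampling alone produces. The locations matter more than an overall correlation, since distant frequencies will feel different to nearly everyone.

Recommending individual fitting from the 0.15 would risk charging clients to correct a difference in wording. The lab should make no fitting recommendation until it has rescored the data this way, then advise fitting only if transitions differ reproducibly enough that no common set of alert frequencies is distinct for everyone.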